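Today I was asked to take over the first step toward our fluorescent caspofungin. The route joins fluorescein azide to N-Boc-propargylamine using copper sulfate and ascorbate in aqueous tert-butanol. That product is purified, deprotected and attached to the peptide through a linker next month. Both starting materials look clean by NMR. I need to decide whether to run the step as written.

If I rewrote this step on seeing the word caspofungin, I would be correcting for a molecule that isn't in the flask. Ligand-free coupling can fail when a metal-binding peptide is present, even with Boc on its amines, probably because its other groups hold the copper. There I would add bipyridine at the outset and check its effect, since the evidence is slim and varies between labs.

My alkyne is just a small carbamate with no cluster of metal-binding groups. The peptide arrives after the copper has been removed, so the ordinary conditions are appropriate.

I'll combine the azide with a slight excess of alkyne in degassed aqueous tert-butanol, add 0.1 equivalents of copper sulfate and 0.3 of fresh sodium ascorbate, and stir away from light. At two hours I'll use LC-MS to look for azide consumption and a dye peak at the sum of the two masses. Once conversion is complete, I'll purify. Should it be sluggish, my first suspects will be oxygen and old ascorbate.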